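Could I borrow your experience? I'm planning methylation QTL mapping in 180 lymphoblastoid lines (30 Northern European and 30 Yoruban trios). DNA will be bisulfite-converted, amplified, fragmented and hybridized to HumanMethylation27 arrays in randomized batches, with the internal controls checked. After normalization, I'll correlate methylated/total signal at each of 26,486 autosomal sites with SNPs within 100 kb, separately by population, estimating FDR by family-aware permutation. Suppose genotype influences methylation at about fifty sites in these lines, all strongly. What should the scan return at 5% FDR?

Power comes first. Each population supplies 60 unrelated founders plus their offspring, enough to detect common variants explaining roughly a third or more of the variance at a site. Most of the fifty strong effects should therefore appear wherever the relevant allele is common. If the array measured only methylation, two or three chance hits would accompany them.

However, each measurement also depends on a 50-base probe matching the person's DNA. A variant under that probe can alter hybridization or extension, and it will be in linkage disequilibrium with the very SNPs being tested. The probes cover about 1.3 Mb, so at roughly one common variant per 300 to 500 bases, a few thousand will overlap one, with more in the Yoruban lines.

Most of these overlaps should do little, because the methylated and unmethylated probes share the mismatch and the ratio largely cancels it. Variants in the last few bases are more serious, since they can suppress extension and let background distort the ratio. Variants that destroy the CpG also give strong genotype-dependent readings without revealing any regulation of methylation. Roughly a few hundred probes should fall into these classes, and only 10 to 20% of them need to reach significance to rival the fifty real sites.

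Nothing in the plan removes these signals. Internal controls and batch randomization do not address an individual's probe mismatches. Family-aware permutation handles relatedness, but the association between genotype and signal is statistically real, so it is counted as a discovery.

The scan should thus return most of the detectable true sites plus a substantial set of sequence artefacts, plausibly tens to a hundred or more, leaving well over 5% of the list misleading. Probes overlapping variants in either population should be removed and the FDR recalculated. The list should then shrink towards fifty or somewhat fewer, with key hits confirmed by bisulfite sequencing using primers that avoid variants.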